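How much can one marker promise about a cell? I've been reading about mouse hearts in the first days after infarction, where a reporter for the fibroblast protein αSMA stays dark in most cells that already hold the protein. It probably lags. Protein and reporter sound interchangeable, but pick out different sets of cells.

Then there is transfection with three or more plasmids. A cell expressing one frequently fails to express all the others, and the reason is unknown. Adding DNA doesn't fix lipid delivery. Each plasmid needs its own reporter if complete cells are to be counted.

I see no common mechanism, only a common mistake, which is inferring coverage from a proxy.

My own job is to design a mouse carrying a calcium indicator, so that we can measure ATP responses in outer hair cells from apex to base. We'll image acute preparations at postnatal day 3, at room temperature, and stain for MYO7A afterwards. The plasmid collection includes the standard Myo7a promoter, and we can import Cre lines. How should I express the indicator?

My proxy would be the antibody. It lights up every hair cell, which tempts me to expect the same from the promoter. But, as with αSMA, having the protein needn't mean expressing the reporter. Basal outer hair cells would give me almost no signal, and I might underestimate their responses or leave them out altogether.

The antibody sees several isoforms, whereas the standard promoter follows only the canonical one. At day 6 it is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, probably because they use another start site. The gradient lasts, so the heart's option of waiting is closed. I'll use CAG, a loxP-flanked stop, the indicator and polyA, with Atoh1-Cre. Myo15-Cre starts around day 4, too late for us. At day 3 I'll stain for the indicator itself, scoring both hair cell types in each turn against MYO6 with fixed imaging settings.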